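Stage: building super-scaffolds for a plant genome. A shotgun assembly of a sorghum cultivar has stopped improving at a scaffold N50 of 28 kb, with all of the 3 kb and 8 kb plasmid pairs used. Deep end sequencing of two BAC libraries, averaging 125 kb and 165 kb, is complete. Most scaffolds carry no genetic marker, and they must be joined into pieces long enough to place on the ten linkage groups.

Action: Hold back the BACs until you have made intermediate-range joins.

Reason: These inserts reach four to six scaffolds ahead. Neighbors end up in separate, interleaved chains that count each other's sequence as gaps, which can nearly double the span. Deep coverage does not prevent this.

Procedure:

1. Obtain an independent assembly of a close, collinear sorghum line. A fragmented draft will serve, since its breaks mostly differ from yours.
2. Align the two, setting the identity cutoff from their single-copy divergence. Chain hits into unique anchors by dynamic programming, allowing small gaps.
3. Join scaffolds anchored consecutively on one of the relative's scaffolds. Take order, orientation and approximate gaps, but no bases.
4. Add the 125 kb library, then the 165 kb library, then the map.

Require two pieces of evidence per join. If no suitable draft exists, replace steps 1–3 with 40 kb fosmid end pairs.

Verification: A total span far above the expected genome size suggests interleaving. Borrowed order can conceal rearrangements, so also plot genetic against physical marker positions.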